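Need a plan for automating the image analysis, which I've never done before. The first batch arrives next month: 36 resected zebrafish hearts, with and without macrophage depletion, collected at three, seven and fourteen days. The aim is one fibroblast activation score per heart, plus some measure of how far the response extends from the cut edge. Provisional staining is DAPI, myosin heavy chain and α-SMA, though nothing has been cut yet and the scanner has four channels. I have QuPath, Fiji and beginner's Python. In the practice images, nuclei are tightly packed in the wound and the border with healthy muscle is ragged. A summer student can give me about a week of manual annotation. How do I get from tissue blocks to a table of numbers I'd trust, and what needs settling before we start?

I'd use QuPath pixel classifiers and measure areas, since packed nuclei segment poorly. Settle the staining first: α-SMA shouldn't define your score. After zebrafish resection, fibroblasts activate with little or no α-SMA induction, and other cells can express it when regeneration is blocked. Use the fourth channel for a postnb RNA probe, and replace α-SMA with a tcf21 reporter or probe to identify epicardium and fibroblasts. Pilot this on spare hearts, and confirm macrophage depletion on adjacent sections. Depleted hearts may behave differently, so check α-SMA overlap with tcf21 there too, reporting it separately.

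Take four to six evenly spaced 10 µm sections through each wound. Balance groups across staining runs, include uninjured, no-primary and negative probe controls, fix exposures and blind the filenames.

Train one classifier for muscle, wound and background using DAPI and myosin, then threshold the other markers against controls, excluding vessels and bulbus. Score area positive for both postnb and tcf21 over tissue area in the wound plus a 100 µm border, summing areas per heart. Record total tcf21 area too, to separate abundance from activation. For extent, define the edge as the lightly smoothed myosin boundary, measure 25 µm bands on both sides, and report the distance containing 90% of the positive area in each direction.

Give the student two days for training annotations, two for outlining separate test hearts from every group, and one for checking overlays. Aim for agreement as good as yours with the student, without treatment bias. If the boundary fails, draw it manually.

Then freeze the settings, batch run and export to Python. Analyse treatment, day and their interaction with one row per heart.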